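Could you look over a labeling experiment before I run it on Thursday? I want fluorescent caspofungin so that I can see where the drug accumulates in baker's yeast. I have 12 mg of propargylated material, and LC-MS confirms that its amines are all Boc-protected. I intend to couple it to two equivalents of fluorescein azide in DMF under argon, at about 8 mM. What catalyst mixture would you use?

Most people would reach for copper and ascorbate alone, trusting the Boc groups. Yet protected caspofungin can still give no product, probably because its many hydroxyls and amides trap the metal.

Put 2,2′-bipyridine in on Thursday's first attempt. I would start with 0.2 equivalent, premixed with equimolar copper(I) iodide, plus 0.4 equivalent of sodium ascorbate. Look for the conjugate by LC-MS after two hours at room temperature, and heat to 60°C if it lags. Outcomes differ from lab to lab, so check with a tiny ligand-free reaction alongside.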